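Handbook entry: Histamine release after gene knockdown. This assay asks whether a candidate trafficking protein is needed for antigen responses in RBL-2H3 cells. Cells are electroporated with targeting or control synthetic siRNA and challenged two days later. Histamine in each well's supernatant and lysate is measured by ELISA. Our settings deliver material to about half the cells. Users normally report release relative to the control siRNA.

Cells that miss the siRNA secrete normally and mask the knockdown. Brief G418 selection can enrich plasmid recipients from about half to nearly 90% within this schedule.

1. Co-electroporate every siRNA with an empty neomycin-resistance plasmid, because siRNA confers no resistance. At least double the starting cells to cover losses.
2. Leave cells drug-free for 24 hours so they recover and express resistance.
3. Give all groups 0.6 mg/ml G418 for the next 24 hours. Identical exposure keeps drug effects out of the comparison.
4. Wash off dead cells, replate equal viable numbers to make wells comparable, and sensitize with IgE before challenge.
5. Divide supernatant histamine by supernatant plus lysate histamine to allow for differing stores. Include unstimulated wells to detect leakage.
6. Blot for the target, since resistance does not guarantee knockdown. Include a known regulator before accepting a negative result.

Support comes from a single laboratory, so first check enrichment by cytometry with an EGFP resistance plasmid, and titrate G418 if it is poor.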